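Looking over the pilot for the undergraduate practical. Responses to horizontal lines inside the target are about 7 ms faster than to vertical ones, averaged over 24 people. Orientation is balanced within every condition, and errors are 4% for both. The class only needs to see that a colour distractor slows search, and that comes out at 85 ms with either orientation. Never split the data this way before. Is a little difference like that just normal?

Yes, that's normal. Small differences between two responses turn up all the time, often because one key or finger is a little quicker or one orientation is slightly easier to see. With 24 people, 7 ms could also just be sampling noise.

It can't distort your demonstration, because orientation is balanced within every condition, the error rates match, and the distractor costs 85 ms either way. Average over orientation and run the practical as it stands.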